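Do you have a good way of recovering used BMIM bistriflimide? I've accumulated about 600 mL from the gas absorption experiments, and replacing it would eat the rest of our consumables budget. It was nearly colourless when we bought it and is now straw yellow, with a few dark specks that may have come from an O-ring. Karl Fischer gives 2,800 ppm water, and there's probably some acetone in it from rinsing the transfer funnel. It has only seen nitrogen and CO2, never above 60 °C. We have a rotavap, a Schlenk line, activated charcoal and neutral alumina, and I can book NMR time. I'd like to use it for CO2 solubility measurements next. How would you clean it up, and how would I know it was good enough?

Yes, it should recover well. I'd filter it, dry it and test it before trying charcoal. Straw yellow usually reflects trace impurities that barely affect CO2 solubility, and every adsorbent treatment costs you liquid.

Warm it to about 40 °C to thin it and remove the specks on a fine sinter or 0.45 µm PTFE membrane. Strip the acetone and most of the water on the rotavap at 60 °C for an hour or two. Then stir it vigorously on the Schlenk line at 60 to 70 °C, ideally below 0.1 mbar, for 24 to 48 hours. Portions of 200 mL in 500 mL flasks dry much faster than one deep pool. Apply vacuum slowly because it can foam, and store it under nitrogen. Check that O-ring before refilling the rig, too.

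Aim for under 100 ppm water by Karl Fischer, sampling with a dry syringe. Proton NMR in DMSO-d6 should show no acetone at 2.09 ppm or unexplained peaks from grease or plasticiser, and fluorine NMR should show one singlet near −79 ppm. The deciding test is a CO2 isotherm at 25 °C, where you expect a Henry's constant of about 33 bar, or a mole fraction near 0.03 at 1 bar. If it repeats and agrees within about 5%, use the batch, yellow or not. If it misses despite clean spectra and low water, check for leaks and incomplete equilibration first.

If NMR shows nonvolatile contamination, or you need it colourless for spectroscopy, try charcoal on 20 mL. Stir with 1 to 2 wt% of water-washed, dried charcoal overnight at 50 °C, filter to 0.2 µm and dry again before scaling up. If water shaken with a sample turns acidic or clouds with silver nitrate, wash the batch three times with a third of its volume of deionised water, keeping the lower layer, and redry. I'd skip the alumina, which holds on to liquid and can leave fine particles behind.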